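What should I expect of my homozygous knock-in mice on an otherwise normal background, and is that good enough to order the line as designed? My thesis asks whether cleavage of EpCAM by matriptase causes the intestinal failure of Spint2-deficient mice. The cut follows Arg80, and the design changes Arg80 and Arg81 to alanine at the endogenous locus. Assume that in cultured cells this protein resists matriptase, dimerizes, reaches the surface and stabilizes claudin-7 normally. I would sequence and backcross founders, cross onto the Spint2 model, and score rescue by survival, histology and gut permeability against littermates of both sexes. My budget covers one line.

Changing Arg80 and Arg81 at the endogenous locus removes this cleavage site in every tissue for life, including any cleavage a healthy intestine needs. It also replaces two large, charged side chains with small ones, when only Arg80 is known to direct the cut. If either effect disabled EpCAM in the gut, I would exchange one intestinal failure for another and learn nothing about rescue. Cultured cells cannot exclude that. Keeping Arg81 would be gentler but might permit some cutting, and I cannot settle that trade by thinking about the sequence.

Experimental evidence, though sparse, favors the smaller change. Mice with both alanines can be nearly as sick as EpCAM nulls, with leaky intestines and death near weaning, even when the protein looks normal in cells. Whether structural damage or fuller loss of necessary cleavage is responsible is unresolved. A lone glutamine at position 80 can prevent most cutting, with milder defects that appear later.

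I would not risk my only line on the present design, and would order R80Q. I would judge rescue in young pups, while knock-in littermates with intact Spint2 still have normal histology, and use an intestinal immunoblot to check that the protein resists cleavage when Spint2 is absent.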